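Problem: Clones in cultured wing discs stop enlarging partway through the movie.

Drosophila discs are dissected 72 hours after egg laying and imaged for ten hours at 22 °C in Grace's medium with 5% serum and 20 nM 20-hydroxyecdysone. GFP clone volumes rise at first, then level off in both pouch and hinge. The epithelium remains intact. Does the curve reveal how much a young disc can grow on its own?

Reporting this plateau as an intrinsic limit could attribute a shortcoming of the medium to the tissue. Low-ecdysone medium was developed mainly for older discs, and young ones can slow down in it while looking healthy. One suspect is extracellular adenosine, which inhibits fly cell proliferation and which larvae remove with secreted enzymes.

First, add adenosine deaminase (ADA) at 8.3 ng/ml, using 41.5 µl of a fresh 10 µg/ml dilution per 50 ml of medium. Culture sibling discs with ADA or vehicle from dissection onward, and compare mitoses and clone volume growth in the final hours. Keep some discs unimaged to detect light damage.

If growth lasts longer with ADA, the plateau depended on the medium, although that does not prove adenosine caused it. If nothing changes, move on to oxygen supply, compression and insulin signalling. Skip methoprene, which reportedly gave no benefit. Support for ADA is qualitative and the best dose is unsettled, so record the enzyme's specific activity and titrate if needed.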